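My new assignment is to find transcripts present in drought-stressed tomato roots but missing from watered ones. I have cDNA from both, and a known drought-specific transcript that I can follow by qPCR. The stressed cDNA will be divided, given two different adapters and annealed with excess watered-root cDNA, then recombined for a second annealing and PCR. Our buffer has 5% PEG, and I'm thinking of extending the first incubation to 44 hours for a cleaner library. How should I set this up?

Extending that incubation alone could cost me the whole library. In suppression subtractive hybridization of embryonic stem cell cDNA, going past about 18 hours with PEG fixed at 5% leaves nothing that amplifies. Raising it to 15% for the second hybridization gives libraries even after 45 hours, with better enrichment. A similar long protocol with extra PEG works for mouse fibroblasts.

Tomato root is quite different material, and I can't assume its limit falls at 18 hours, so I'll try the increase alongside a control.

After the first step, I'll pool the portions and divide 16 µl into two 8 µl halves. One gets 2 µl of 55% PEG, bringing it to 15%. The other gets 2 µl of matching solution at 5% PEG, so the volumes stay equal. Neither gets denatured again. Both anneal for 24 hours and go through identical PCR.

Then I'll compare yield and enrichment of my drought-specific transcript, and clone from the half that performs better on those measures.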